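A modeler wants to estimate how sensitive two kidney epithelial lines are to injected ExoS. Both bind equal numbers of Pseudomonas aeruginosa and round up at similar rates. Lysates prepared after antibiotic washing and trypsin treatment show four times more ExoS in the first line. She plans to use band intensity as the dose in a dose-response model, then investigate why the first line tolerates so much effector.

Sensitivity depends on the dose reaching host targets. The band, however, sums surface-injected ExoS, ExoS secreted after entry and ExoS still inside engulfed bacteria. Equal binding allows severalfold unequal uptake, so greater uptake could masquerade as tolerance.

Before fitting, stain parallel infections for bacteria before and after permeabilization, using different colors. Count external bacteria, which carry both, separately from internal bacteria, which carry one. If internal counts also differ about fourfold, do not use the band as dose, since counting cannot reveal how much effector escaped the bacteria. If uptake is similar or negligible, proceed.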